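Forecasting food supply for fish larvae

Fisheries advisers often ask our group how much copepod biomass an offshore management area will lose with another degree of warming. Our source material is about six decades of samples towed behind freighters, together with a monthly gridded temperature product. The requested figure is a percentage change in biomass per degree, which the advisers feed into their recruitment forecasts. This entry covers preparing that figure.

Dividing the biomass trend by the area's warming rate can yield a forecast with the wrong size or even the wrong sign. That calculation assumes that the towed water warmed along with the area. Offshore, the sampled water can cool while the area warms, so complete these steps first.

1. Define the area. Exclude large stretches under ice or far from shipping, because the samples cannot speak for them.

2. Draw two series from one temperature product: all cells and months, and only those with tows. Give the latter the binning and weights used for biomass. A single source keeps instrument differences out of the comparison.

3. For both, fit temperature = month effect + a × centered latitude + b × year + error, and compare the estimates of b with their intervals. This is the deciding step. Bias is roughly the spatial gradient times the movement in sampling position. A hypothetical westward shift of two degrees per decade, into water 0.1°C colder per degree, subtracts 0.2°C per decade, enough to cancel typical warming. Adjusting for latitude leaves it untouched.

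4. Examine monthly means separately. A steady offset need not spoil a trend, and matching seasons do not validate one.

5. If the slopes diverge, separate each sampled temperature into its fixed cell-and-month average and an anomaly, and refit each. The first trend is purely a product of sampling, while the second estimates local warming. Also plot longitude against year and rerun the fit on cells towed throughout. Treat this as exploratory, since route movement is a likely but unconfirmed explanation.

6. Decide what to release. If the slopes agree, as they may well do on the shelf, supply the figure as an observed association with its uncertainty. If disagreement remains, supply only the biomass trend at towed locations and withhold the regional per-degree figure pending further evidence. The freighters may have entered different copepod communities, and the forecast would mistake that geography for a climate response.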